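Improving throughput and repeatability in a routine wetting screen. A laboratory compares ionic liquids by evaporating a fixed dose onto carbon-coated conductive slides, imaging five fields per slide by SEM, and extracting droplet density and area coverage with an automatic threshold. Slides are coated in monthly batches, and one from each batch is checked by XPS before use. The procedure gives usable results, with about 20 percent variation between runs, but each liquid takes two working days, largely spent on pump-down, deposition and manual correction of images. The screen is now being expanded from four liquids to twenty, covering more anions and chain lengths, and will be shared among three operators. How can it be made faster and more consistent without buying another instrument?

I would batch the work so that one pump-down serves several slides and one SEM session serves several liquids. Make a multi-slide holder, check its dose uniformity once, and give each liquid its own crucible. Degas the next liquid beforehand, vent with dry nitrogen, and pump overnight. Run one liquid at a time to limit cross-contamination.

Next, eliminate most manual correction. Fix voltage, working distance, magnification, detector and contrast, then use one Fiji script for background flattening, thresholding and size filtering. Validate it against about twenty corrected images, including the smallest and flattest droplets. If thresholding still fails, train a free classifier such as ilastik. Use preset stage positions and focus outside the measured field.

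For consistency, fix deposition rate and substrate temperature as well as dose, since both affect nucleation. Set the source temperature for each liquid to match that rate. Keep slide storage, air exposure and the delay before imaging constant, because carbon ages and droplets coarsen. Retain the XPS check, and run a reference liquid weekly and with each new batch.

Some ionic liquids can displace thin evaporated carbon, which XPS beforehand cannot catch. For each new liquid, inspect between droplets at about 50,000× for exposed support or retracted carbon, and avoid coating edges. Choose a common dose that leaves the coating intact with every liquid, starting around 50 to 100 monolayers (roughly 40 to 75 nm).

Before expanding, have all three operators run the reference twice and analyse the same images. If fields vary most, image more of them; if runs do, tighten deposition and timing; if operators do, tighten the protocol. Then randomise liquids across operators and batches.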